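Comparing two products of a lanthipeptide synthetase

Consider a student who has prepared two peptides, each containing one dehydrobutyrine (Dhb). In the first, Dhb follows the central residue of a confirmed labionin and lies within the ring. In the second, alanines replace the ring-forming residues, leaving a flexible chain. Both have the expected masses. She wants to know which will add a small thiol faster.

Steric reasoning favors the chain, yet the cyclic peptide can react over ten times faster. Ordinary Dhb accepts thiols poorly, and labionin probably bends it toward the tetrahedral product. To test this, incubate each peptide (10 µM) with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C. After one and five hours, divide the +78.01 Da signal by the sum of labeled and unlabeled signals. Expect mostly labeled ring and essentially untouched chain by the end. This behavior is known from one scaffold, so other placements need their own measurement.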